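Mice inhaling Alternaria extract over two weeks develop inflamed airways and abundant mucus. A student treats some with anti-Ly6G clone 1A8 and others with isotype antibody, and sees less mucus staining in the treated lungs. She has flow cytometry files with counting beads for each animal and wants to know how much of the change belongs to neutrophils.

Suppose, for illustration, that effects add: mucus reduction = aN + bE, where N and E are neutrophils and eosinophils lost, and a and b are their per-cell effects. Crediting neutrophils assumes bE is zero. Yet eosinophils in allergic lungs can express Ly6G and fall under 1A8.

Therefore measure E as isotype count minus treated count, gating without Ly6G. If E is positive, one equation holds two unknowns. Anti-CCR3 supplies another, provided it spares neutrophils and removes at least E eosinophils. Unchanged mucus against its own isotype supports neutrophils, whereas reduced mucus leaves their share unresolved.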